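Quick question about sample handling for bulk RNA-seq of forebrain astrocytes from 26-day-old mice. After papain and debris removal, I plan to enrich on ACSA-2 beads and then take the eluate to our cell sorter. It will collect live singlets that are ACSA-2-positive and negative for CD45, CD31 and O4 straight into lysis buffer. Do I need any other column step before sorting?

No. ACSA-2 beads can carry over a substantial O4-positive oligodendroglial population from juvenile, myelinating mouse forebrain. That matters when the eluate goes directly into bulk sequencing, where differing contamination can masquerade as altered expression. In that case you would stain a pilot from each group and add anti-O4 depletion if those cells were common or uneven.

Your sorter already rejects O4-positive cells before lysis, so the beads only need to enrich. Another column would take time and might lose astrocytes. Set your gates with the usual controls and proceed as planned.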